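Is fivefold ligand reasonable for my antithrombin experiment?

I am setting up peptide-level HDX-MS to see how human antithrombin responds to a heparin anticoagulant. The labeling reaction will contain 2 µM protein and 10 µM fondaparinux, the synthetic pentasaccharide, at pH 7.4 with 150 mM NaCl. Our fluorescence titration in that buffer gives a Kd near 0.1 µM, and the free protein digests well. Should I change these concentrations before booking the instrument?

Keep them. Excess heparin becomes a concern when the chains are long enough to collect several proteins apiece, which can spread protection beyond the binding site and cost you peptides. With unfractionated material, one would therefore start near five proteins per chain and titrate. Experience with that remedy differs among labs, so it needs checking in a deuterated pilot.

Your ligand has only five sugar units and binds a single antithrombin. There is no long chain for proteins to crowd onto, and making it limiting would just dilute your signal with unbound protein.

Use the ordinary occupancy calculation. About 8 µM ligand remains free, so the bound fraction is free ligand / (Kd + free ligand) = 8 / 8.1, or roughly 99%.

Preincubate the complex, run your normal time course in replicate with matched ligand-free samples, and review coverage and envelopes as you always would. Fondaparinux changes antithrombin's conformation, so expect that some uptake differences may lie away from the contact site.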